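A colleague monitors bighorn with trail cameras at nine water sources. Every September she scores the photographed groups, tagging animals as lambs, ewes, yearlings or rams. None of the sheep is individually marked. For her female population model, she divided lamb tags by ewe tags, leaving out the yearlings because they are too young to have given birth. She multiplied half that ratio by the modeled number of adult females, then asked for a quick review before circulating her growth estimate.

The recruitment term needs changing. In photographs, as from an aircraft, yearlings of both sexes can look like ewes. Having a yearling tag does not mean that all of them received it, and the share overlooked can shift with lighting, camera angle and scorer. Her ratio is therefore probably diluted by an unknown amount, and applying it only to adults pulls growth downward.

She should make two linked changes. First, she should recalculate each September's ratio as R = lamb tags / (ewe tags + all yearling tags), so that swapping those labels has no effect. Second, she should model female lambs as 0.5 × R × (A + 2Y), using that same September's adult females, A, and yearling females, Y. Pooling without this second change would deepen the underestimate. The nonbreeding yearling females appear twice because the denominator contains both them and their male counterparts.

The 2 assumes that both yearling sexes are photographed equally often. Given independent evidence otherwise, she should use one plus the number of yearling males per yearling female. Neither change compensates for lambs that the cameras miss.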